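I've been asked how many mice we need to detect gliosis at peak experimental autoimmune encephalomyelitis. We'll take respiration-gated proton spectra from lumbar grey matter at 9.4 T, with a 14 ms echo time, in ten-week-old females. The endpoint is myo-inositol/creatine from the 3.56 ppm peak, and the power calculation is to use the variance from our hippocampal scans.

Breathing motion is the obvious worry, but the gating addresses that.

I'm less comfortable carrying a peak's name from one tissue to another. Compounds that coincide on the measured axis get reported as whichever one people expected. Beer chemists meet this with a fungal infection marker that has exactly the mass of a well-known plant compound, yet is a different molecule.

My second compound is glycine, plentiful in lumbar grey matter and unresolved from myo-inositol. I'd be overestimating myo-inositol and assuming a precision that the cord may never deliver.

Glycine appears to dominate this peak, so a disease-related rise is more plausibly glycine and wouldn't demonstrate gliosis. I'll run a pilot in healthy and diseased cords, with both metabolites in the basis and the fit extended to 4.2 ppm. I'll count how many estimates in each group have Cramér-Rao bounds within about 15%, and base animal numbers on those pass rates and the cord variances. If myo-inositol mostly fails, I'll drop it as the endpoint. Either way, I'll size the gliosis comparison on astrocyte and microglial staining.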